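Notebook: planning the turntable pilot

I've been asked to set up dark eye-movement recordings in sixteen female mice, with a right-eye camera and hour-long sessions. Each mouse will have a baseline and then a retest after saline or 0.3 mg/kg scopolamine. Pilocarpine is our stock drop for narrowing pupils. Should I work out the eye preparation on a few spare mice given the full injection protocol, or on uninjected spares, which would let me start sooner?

What strikes me is that the preparation and the treatment meet at one receptor. An agonist can look excellent when it has that receptor to itself and achieve little once an antagonist arrives. A rehearsal without the antagonist can't reveal this.

Uninjected mice would tell me that pilocarpine is enough. Then scopolamine would block the muscarinic receptors on the sphincter, the pupils would stay large, and I'd be left with good baselines and unusable drug retests. So I'll pilot in scopolamine-treated mice, with the lights off.

I also need something that bypasses the blockade. The dilator is adrenergic, and brimonidine cuts the noradrenaline released onto it. Adding brimonidine 0.2%/timolol 0.5% to pilocarpine is reported to make these recordings possible where pilocarpine alone falls short. Nobody has validated the timing, so my first try will be 1–2 μL of the mixture with the injection, 1–2 μL of 1% pilocarpine at five minutes, and recording from twenty, with excess wicked away. An hour's session then ends within 90 minutes of injection, while scopolamine should still be active. Whichever minimal dose lasts the session, all sixteen mice will get both drops, at baseline as well as at retest.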